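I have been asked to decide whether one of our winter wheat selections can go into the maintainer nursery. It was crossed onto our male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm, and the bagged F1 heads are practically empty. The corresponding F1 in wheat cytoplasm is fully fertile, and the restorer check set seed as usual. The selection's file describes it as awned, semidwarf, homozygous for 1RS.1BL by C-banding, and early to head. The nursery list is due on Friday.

Can I take these empty heads at face value? I would hesitate if the pollen parent had contributed an intact 1BS. A wheat with a working Rf(multi) on that arm can give a nearly sterile F1, then restore to about 2 seeds per spikelet in the first backcross at the same single dose. Fertility in wheat cytoplasm does not exclude that. For such a parent, I would backcross to the maintainer and score the plants carrying 1B before judging the allele.

This selection, though, is homozygous for 1RS.1BL. Rye chromatin has replaced both copies of 1BS, so the locus is physically gone. The tester lacks it too. There is no Rf(multi) allele in this F1 whose effect could be hidden, and a backcross would give me no intact 1B to select. Sterility is just what the karyotype predicts, and both controls behaved properly.

I will record the selection as nonrestoring and put it on Friday's list. Conversion can begin as usual, with routine bagging to check sterility along the way.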